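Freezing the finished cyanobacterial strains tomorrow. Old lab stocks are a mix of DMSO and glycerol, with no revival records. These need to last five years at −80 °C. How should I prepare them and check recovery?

I'd use DMSO, which is generally more reliable than glycerol for cyanobacteria.

- Pellet healthy, late exponential cultures and resuspend at tenfold concentration in antibiotic-free growth medium with 5 to 8% DMSO.
- Fill at least five vials per strain in dim light and cool promptly at about 1 °C per minute. Split them between two freezers.
- After a week, thaw one quickly at 30 to 37 °C, spin off the DMSO and resuspend in fresh medium. Give it a day or two of dim light before restoring normal light and selection.

Keep the live cultures until you've seen regrowth, usually within two weeks, and confirmed the genotype by PCR. Retest yearly, and revive any important old stocks now. For strains that recover poorly, try 5% methanol.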